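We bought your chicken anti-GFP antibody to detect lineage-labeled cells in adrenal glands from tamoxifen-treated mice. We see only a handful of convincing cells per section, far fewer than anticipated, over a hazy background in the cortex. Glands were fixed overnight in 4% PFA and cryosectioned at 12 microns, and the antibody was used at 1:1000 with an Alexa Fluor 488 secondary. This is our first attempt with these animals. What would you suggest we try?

Try a far-red secondary, such as Alexa Fluor 647, first. The lipid-rich adrenal cortex is strongly autofluorescent in green, which could explain the haze and hide weaker cells.

In the same run, include an unstained section, a secondary-only section, a Cre-negative gland and, if possible, known GFP-positive tissue. Haze without antibodies is autofluorescence, which TrueBlack can reduce further. If the secondary adds haze, use a cross-adsorbed anti-chicken IgY and block in 5 to 10% serum from its host species. If the primary adds haze, try 1:2000 with longer washes.

If the background clears but positive cells remain bright and scarce, suspect low recombination. Confirm both genotypes and check another tissue where the driver is active. A common adult regimen is 75 to 100 mg/kg tamoxifen daily for five days, with collection a week later. Check the expected labeling for your chase time too, since progenitor drivers may initially mark few cells. If those check out, compare a second reporter in littermates, because even a bright reporter can recombine poorly when Cre activity is limited.

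If the cells are uniformly faint, stain overnight at 4°C at 1:500 with 0.3% Triton X-100. Overnight fixation usually works for GFP, but trimming the fat and fixing the next glands for two to four hours at 4°C should lower the background.

Should the result remain ambiguous, HRP/DAB detection with a peroxidase block avoids autofluorescence entirely. Choose a biotin-free system, because adrenal tissue contains endogenous biotin.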